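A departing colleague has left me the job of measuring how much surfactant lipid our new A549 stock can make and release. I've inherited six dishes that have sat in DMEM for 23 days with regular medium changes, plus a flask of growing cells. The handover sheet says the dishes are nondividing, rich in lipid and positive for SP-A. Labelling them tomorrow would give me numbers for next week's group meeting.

A quick number from those dishes would probably understate what this stock can do, and might suggest it cannot make phosphatidylglycerol at all. That synthesis runs down with time in the dish and virtually disappears by day 25. Secretion per milligram of protein is best at roughly day 7. Everything on the handover sheet also fits cultures that are losing metabolic activity and dying, so none of it tells me they're ready.

I'll reseed from the flask at 200,000 cells per 90 mm dish, using low-glucose DMEM and 10% serum, and feed on day 3. The main set gets 0.5 µCi/mL carbon-14 acetate, serum-free, from day 5 until harvest on day 7. I'll scale extracted medium counts to the whole medium volume and divide by cell protein. Another set, labelled on days 2–4, will supply phosphatidylglycerol counts by thin-layer chromatography.

Debris could inflate my secretion figure, so I need an unlabelled annexin V/propidium iodide well. The optimum isn't pinned down, and adding a day 10 harvest will help me bracket it.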